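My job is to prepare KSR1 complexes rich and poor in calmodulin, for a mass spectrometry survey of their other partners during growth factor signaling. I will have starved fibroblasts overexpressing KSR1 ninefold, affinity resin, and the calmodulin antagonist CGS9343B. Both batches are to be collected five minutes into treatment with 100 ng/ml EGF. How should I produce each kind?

My first impulse is to label the antagonist batch "poor". But that assigns a state from the name of a drug, in cells that will be partway through a response. If the response involves shedding a partner, the uninhibited cells will be the depleted ones, and inhibited cells may be stuck where they began.

So what does EGF do by itself? In this line it makes KSR1 shed calmodulin within a minute, and the complex stays absent through at least ten. CGS9343B doesn't disturb the resting complex, but it does stop the shedding. My labels would be backwards, and every partner would be assigned to the wrong state. Could the proteins reunite during capture and make the batches alike? For this pair, the difference lasts through hours in calcium buffer.

Vehicle plus EGF should therefore be my poor batch, and 40 μM drug for 16 hours plus EGF my rich one. Before scaling up, I'll blot precipitates at 0, 1, 5 and 10 minutes of EGF alone. Next I'll confirm, in three independent runs, that the drug prevents the drop, including resting dishes for both treatments and measuring calmodulin against captured KSR1. All lysis and wash buffers get 1 mM calcium, since chelation would make both batches poor. I'll send the resting samples for analysis too, to reveal partners that the drug changes on its own.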